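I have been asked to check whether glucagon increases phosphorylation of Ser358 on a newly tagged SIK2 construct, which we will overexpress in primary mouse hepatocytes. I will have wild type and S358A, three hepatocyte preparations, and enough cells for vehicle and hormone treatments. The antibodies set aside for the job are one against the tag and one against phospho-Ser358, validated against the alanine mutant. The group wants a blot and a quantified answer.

My first thought is whether one mutant is enough. With Akt-substrate or PKA-substrate antibodies it would not be. Those detect several sites on SIK2 overexpressed in hepatocytes, and the glucagon-induced band survives single substitutions, disappearing when three or four are combined. With either of them, I would have to map the other sites and build combined mutants.

But my antibody is a validated one against phospho-Ser358. Whatever glucagon does elsewhere on SIK2, those phosphates do not contribute to its signal. Replacing this one serine should erase the band, so the ordinary comparison of wild type and a single mutant answers the question. Extra mutants would add cloning without telling me more about Ser358.

For each hepatocyte preparation, I will set up four conditions, with wild type and S358A each receiving vehicle or glucagon. I will aim for similar, modest expression of the two constructs and use the same treatment time throughout. Then I will lyse the cells with phosphatase inhibitors and immunoprecipitate through the tag, which lets me measure the new construct apart from the cells' own SIK2.

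All four samples go on one gel. I will probe for phospho-Ser358 and for the tag, keeping both exposures within the linear range. The tag blot also shows whether the mutant was recovered, which I need to know before an empty phospho lane means anything.

For every lane, I will divide the phospho-signal by the tag signal. Within each preparation, I will subtract the vehicle ratio from the glucagon ratio, and then plot the three wild-type differences beside the three mutant ones.

If wild type rises consistently and S358A stays at background, I will report that glucagon increases Ser358 phosphorylation on this construct. If wild type does not rise, I will report no detectable increase under these conditions. The two constructs I have are sufficient, so I will book the hepatocyte isolations.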